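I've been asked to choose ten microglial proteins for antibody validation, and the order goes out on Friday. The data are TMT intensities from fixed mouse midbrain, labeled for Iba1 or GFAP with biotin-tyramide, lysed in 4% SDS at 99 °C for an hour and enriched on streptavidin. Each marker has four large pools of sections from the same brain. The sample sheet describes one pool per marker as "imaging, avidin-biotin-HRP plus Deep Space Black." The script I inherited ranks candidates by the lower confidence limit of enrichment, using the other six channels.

What catches my eye is that the imaging pools went through the same hot SDS lysis as the rest. That treatment probably strips avidin from the biotin, and tissue stained this way can serve as an ordinary replicate. By ignoring those channels, the script makes the 95% intervals about 30% wider. Since I rank on the lower limit, that could change which antibodies we buy.

I'll reload all eight channels and look at summed intensities before normalizing, in case recovery was poor. Then I'll run PCA and cluster a heatmap to see whether each imaging pool lands with its marker. Within each marker, I'll calculate log2(stained/unstained) for every protein and set that beside the ratios between unstained pools.

If they agree, I'll rank on four against four. If there is a consistent excess shift, I'll fit log2 abundance = marker + staining, or leave those channels out.

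Overall agreement can't exclude a small effect on one candidate, so I'll plot each finalist's individual values. These are technical replicates, so validation needs other mice.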